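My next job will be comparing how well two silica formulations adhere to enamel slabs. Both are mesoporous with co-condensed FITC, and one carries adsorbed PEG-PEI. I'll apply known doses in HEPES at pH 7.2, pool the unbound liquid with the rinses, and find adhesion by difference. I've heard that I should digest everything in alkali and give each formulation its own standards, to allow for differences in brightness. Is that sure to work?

Yes, separate standards account for each formulation's brightness, whether coating suppresses the dye or removes some of it. What nobody has established is that alkali alone makes the signals match, so I'll treat digestion as sample preparation and rely on the standards for the correction.

The correction is large. Coated particles are around 5 to 20 times fainter in this buffer. Reading them directly against bare standards would miss most of the unbound material, and I'd wrongly credit it to the enamel.

First I'll record peak emission for both at 1 mg/ml in 25 mM HEPES, pH 7.2, exciting at 488 nm. Then I'll serially dilute each dosing suspension in rinse buffer. Every 450 µl of sample, standard or blank gets 50 µl of 10 M NaOH and a night on the rocker. I'll read them together at 490 nm excitation and 520 nm emission, and calculate (signal − blank)/slope with the matching curve. Multiplying by pooled volume gives unbound mass, which I'll subtract from each slab's dose.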